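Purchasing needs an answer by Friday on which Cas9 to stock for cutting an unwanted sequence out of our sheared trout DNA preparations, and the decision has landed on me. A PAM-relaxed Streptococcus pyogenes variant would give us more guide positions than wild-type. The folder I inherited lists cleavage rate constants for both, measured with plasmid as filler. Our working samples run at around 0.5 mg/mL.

I can't order on those constants. Microgram for microgram, sheared genomic DNA can be much more inhibitory than plasmid. The variant might cut nothing I can detect, and wild-type might show a respectable fast rate while leaving most of the target intact.

Since I can't predict the severity for trout, I'll run separate plasmid and trout dilution series, from zero through 0.01 up to 0.5 mg/mL, following each reaction from seconds to two hours. I'll tabulate unnormalized plateau heights beside rates, then buy whichever enzyme removes enough target at a workable loading.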